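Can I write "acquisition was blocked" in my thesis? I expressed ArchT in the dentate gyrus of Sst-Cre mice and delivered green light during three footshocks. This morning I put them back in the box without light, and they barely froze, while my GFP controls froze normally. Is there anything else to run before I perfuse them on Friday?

Yes, silence those cells again. Your mice may have a memory that the box retrieves poorly but renewed silencing brings out, and this morning's test would miss it.

Give every mouse a shock-free session in the training box and another in a box with different walls, floor and odor. Start half in each. Record two minutes without light, three with light and two without, keeping your training fibers, wavelength and power. Both boxes matter, because somatostatin silencing can work in a novel setting, while some manipulations seem to work only where training occurred.

Subtract first-period percent freezing from light-period percent freezing, and compare that change with your GFP mice. Add ArchT mice shocked without light, which should show no rise. Next time, run these sessions before the laser-off test or counterbalance that order.

If freezing rises and falls with the light in either box, only in paired mice, write that memory formed but natural recall was poor. If it stays low everywhere despite verified silencing, write "consistent with impaired formation or consolidation." Findings vary between labs, so check your own preparation.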